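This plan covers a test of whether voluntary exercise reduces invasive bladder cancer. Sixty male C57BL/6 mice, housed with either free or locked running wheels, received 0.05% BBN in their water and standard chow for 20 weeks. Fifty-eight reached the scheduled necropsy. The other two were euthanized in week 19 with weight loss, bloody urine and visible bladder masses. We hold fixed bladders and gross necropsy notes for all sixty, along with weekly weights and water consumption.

Bladder histology will be the primary outcome. That choice would mislead in BALB/c females, in which this regimen mainly produces carcinoma of the renal pelvis or ureter, so that the bladder often fails to explain an early death. These animals are C57BL/6 males. The bladder is their expected tumor site over 20 weeks, and the standard analysis applies.

A pathologist blinded to housing will examine sections from each bladder and record the most advanced lesion as benign change, dysplasia, noninvasive carcinoma or invasive carcinoma. Depth of invasion will be noted separately.

Incidence in each arm will equal mice with invasive carcinoma divided by mice with evaluable bladders. We will report the difference between arms with a 95% confidence interval, accounting for shared cages. The two mice euthanized in week 19 will stay in their assigned arms, and their decline will be attributed to bladder cancer if histology agrees. Other organs will be assessed from the gross notes.

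Water consumption will also be compared, because running could change drinking and therefore the BBN dose.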